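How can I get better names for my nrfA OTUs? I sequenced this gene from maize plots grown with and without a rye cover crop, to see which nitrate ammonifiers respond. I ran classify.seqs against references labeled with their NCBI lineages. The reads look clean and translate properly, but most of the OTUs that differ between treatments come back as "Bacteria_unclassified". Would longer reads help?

Relabel your references first. One nrfA clade can span several phyla, so bootstrap votes scatter among unrelated taxa and only Bacteria passes the cutoff. Place each reference gene copy in a published clade using a protein tree, then prefix every rank: `CladeC_Bacteria;CladeC_Phylum;` and so on through genus. Reclassify, and report the clade plus the deepest supported taxon. Votes now pool by clade even when the phylum is uncertain. Accuracy is not established, so check it with held-out references. Also prefer OptiClust, because greedy clustering can coarsen names and hide treatment differences.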